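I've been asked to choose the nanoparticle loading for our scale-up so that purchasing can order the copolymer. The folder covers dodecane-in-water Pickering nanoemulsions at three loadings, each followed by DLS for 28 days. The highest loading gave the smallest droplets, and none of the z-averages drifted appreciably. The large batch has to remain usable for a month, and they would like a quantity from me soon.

The natural first move is to call all three stable and pick the finest. But level z-averages can hide coarsening, and higher loadings tend to coarsen faster, so I might buy extra polymer for a worse emulsion. I'll see whether polydispersity rose, then request a month of weekly analytical centrifugation on replicates, starting fresh. Separating the droplets by size should expose widening or a second population. I'll base the order on the loading whose volume-weighted distribution changes least, especially in width, allowing for scatter between batches.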